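About eight hours after electrical pulses drive DNA into cultured stem cells, the RNA cargo of their secreted vesicles peaks. It then drops, possibly because the cells recover, although vesicles keep coming. Anyone harvesting only late gets plenty of particles and underestimates how well they can be loaded.

Late collection also hides kidneys grown from rat cells in kidney-deficient mouse embryos. The embryos with enough rat cells to make them die before birth, probably from heart defects, leaving only failures to count. One case involves a fading response and the other selective death, but in each the experiment outlasts its evidence.

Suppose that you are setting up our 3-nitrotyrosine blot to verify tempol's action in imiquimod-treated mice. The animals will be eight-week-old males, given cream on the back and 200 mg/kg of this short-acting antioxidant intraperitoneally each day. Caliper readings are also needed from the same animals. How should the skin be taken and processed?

Whenever a short-lived input is judged from one sample, ask how long its trace survives, since ongoing renewal can wipe it out. Our perishable evidence is the reduction in nitrated protein, which probably disappears through turnover while inflammation continues. Missing it would make tempol seem inactive. The embryo experiment has to end early, but ours can run its full length, because the clock starts from the latest injection.

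Expect a reduced signal within 30 minutes of dosing and diseased levels again at 24 hours, even when pathology improves. The exact peak is unknown.

1. On the endpoint day, measure thickness first.
2. Give a final injection of tempol or vehicle, staggering mice and matching the time since cream application.
3. Euthanize each mouse 30 minutes after its injection, and snap-freeze the skin.
4. Homogenize in 2% SDS with protease inhibitors, and load about 50 µg.
5. Quantify whole lanes against GAPDH. Confirm that diseased vehicle controls exceed healthy skin, then compare tempol with vehicle.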